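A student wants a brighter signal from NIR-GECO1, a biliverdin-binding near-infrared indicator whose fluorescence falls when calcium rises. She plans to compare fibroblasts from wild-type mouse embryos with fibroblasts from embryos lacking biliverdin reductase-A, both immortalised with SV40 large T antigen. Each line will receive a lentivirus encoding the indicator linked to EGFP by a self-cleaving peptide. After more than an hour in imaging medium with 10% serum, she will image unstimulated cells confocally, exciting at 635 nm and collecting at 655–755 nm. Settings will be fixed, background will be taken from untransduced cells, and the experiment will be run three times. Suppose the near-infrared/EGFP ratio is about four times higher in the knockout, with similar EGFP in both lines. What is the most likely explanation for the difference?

NIR-GECO1 fluoresces only after it binds biliverdin, which cells make by breaking down haem. Supply is usually limiting, so much of the expressed protein stays dark. Biliverdin reductase-A depletes that supply by converting biliverdin to bilirubin. EGFP needs no such cofactor and is translated from the same message, so the ratio reports brightness per unit of indicator made.

Because calcium dims the indicator, lower resting calcium in the knockout could also raise the ratio. However, unstimulated fibroblasts hold cytosolic calcium at roughly 50–100 nM, where the indicator is mostly in its bright state already. Even removing all calcium would brighten it only modestly. A fourfold gap would require the wild-type cells to sustain calcium at strongly stimulated levels, which is implausible after more than an hour of settling in the same medium.

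The most likely explanation is therefore that losing the reductase leaves more biliverdin available, so that roughly four times as much of the indicator carries its chromophore. Similar EGFP levels argue against a difference in expression.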